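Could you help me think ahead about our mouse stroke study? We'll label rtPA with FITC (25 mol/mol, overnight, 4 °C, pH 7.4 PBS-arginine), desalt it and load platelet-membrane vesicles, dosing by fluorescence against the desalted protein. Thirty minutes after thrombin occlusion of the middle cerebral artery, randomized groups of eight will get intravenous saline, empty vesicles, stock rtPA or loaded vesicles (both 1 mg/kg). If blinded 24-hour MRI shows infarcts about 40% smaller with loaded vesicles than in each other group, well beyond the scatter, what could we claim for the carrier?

I picture the rtPA spending its night in the cold with FITC, which could modify lysines and weaken its activity. At pH 7.4, though, most lysines are protonated, and abundant arginine competes for the dye through its free amino group, so I expect light labelling. Any damage would also handicap only the vesicle arm, because the stock enzyme never meets FITC. That would understate the benefit.

Next the enzyme is packed into vesicles, where its fluorescence might be quenched, making you inject more than intended. I would want a substantial hidden excess, perhaps twofold as a rough guess, to explain this much protection. Lightly labelled protein should self-quench little, so that seems unlikely, and reading a detergent-lysed aliquot would confirm the dose.

Once injected, free rtPA meets inhibitors and is cleared by the liver within minutes, while loaded enzyme may last longer or reach the clot better. Those would be real carrier effects.

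I would claim that the loaded vesicles reduce 24-hour infarcts by about 40% compared with free rtPA at the same nominal 1 mg/kg dose in this model, a benefit that empty vesicles do not reproduce. The result would not establish clot targeting, reduced bleeding or superiority over the usual 10 mg/kg mouse dose.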